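To learn what one branch of TGF-β signalling does, cell biologists try shutting it down with the inhibitor LDN-193189. A dose that abolishes the response to a related growth factor only partly blocks this one, possibly because the inhibited receptor still helps a neighbour pass on the message. An off switch proven in one setting can thus leave activity in another, making its target seem unimportant.

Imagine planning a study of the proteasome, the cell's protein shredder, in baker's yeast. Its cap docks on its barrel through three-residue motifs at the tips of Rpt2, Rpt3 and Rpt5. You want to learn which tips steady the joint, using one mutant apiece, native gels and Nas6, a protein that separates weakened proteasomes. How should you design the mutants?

Here too, one disabling trick must work in several settings, and wherever it falls short, a real contribution may be overlooked. Clipping the final residue is the counterpart of the drug. It makes Rpt3 and Rpt5 mutants sensitive to Nas6, yet leaves Rpt2 looking dispensable, perhaps because the remaining residues still grip.

The signalling problem calls for a second inhibitor, but this one calls for a longer cut. Delete all three residues from each tip. Every such strain is viable and supplies enough assembled proteasome. Make extracts with 1 mM ATP and 5 mM magnesium chloride, add 0, 0.1 and 1 µM Nas6, and immunoblot for released caps alongside wild type, expecting the smallest response from Rpt2.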